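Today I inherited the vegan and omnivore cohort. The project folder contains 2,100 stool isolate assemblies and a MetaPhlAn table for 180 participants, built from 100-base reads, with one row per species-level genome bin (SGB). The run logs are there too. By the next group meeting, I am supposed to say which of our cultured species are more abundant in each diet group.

I need the row where each isolate's reads would land. FastANI against the logged release's centroids gives me a first guess, if I accept best hits above 94% identity and 30% aligned fraction. But those rows were filled by marker detection, which can send an entire bin elsewhere even in that release. I could end up crediting a diet difference to the wrong cultures.

Would reviewing weak hits be enough? No, because strong ones can move too. A second whole-genome tool would not tell me what the markers do either. I have to ask MetaPhlAn.

I'll take four random genomes per bin, an untested number, plus every cutoff failure. Each gets its own 100-base ART simulation at tenfold coverage, profiled with the logged version, database and settings.

If all four return the same other SGB, I'll relabel their whole bin. If they split, I'll run every member and decide singly. Failures get whatever label MetaPhlAn supplies, or leave the analysis if it supplies none. My sheet will hold both labels and the final choice, with group suffixes preserved for the join.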